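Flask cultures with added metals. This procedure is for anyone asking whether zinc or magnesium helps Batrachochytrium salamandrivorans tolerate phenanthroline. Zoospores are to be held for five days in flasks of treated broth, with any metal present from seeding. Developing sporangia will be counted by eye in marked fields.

1. Run 4, 20 and 100 µM chelator, with and without metal. Only 20 µM reveals the known benefit, which comes from one strain scored by area, so check it with your counts.
2. Count on day 5, but keep the flasks. Metals that give no detectable rescue during exposure can still partly restore later growth.
3. Change all flasks identically to plain medium and confirm that spores remain, since losses would distort the comparison.
4. Recount four days later, allowing time for regrowth. Record improved recovery if supplemented flasks now exceed chelator-only flasks.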